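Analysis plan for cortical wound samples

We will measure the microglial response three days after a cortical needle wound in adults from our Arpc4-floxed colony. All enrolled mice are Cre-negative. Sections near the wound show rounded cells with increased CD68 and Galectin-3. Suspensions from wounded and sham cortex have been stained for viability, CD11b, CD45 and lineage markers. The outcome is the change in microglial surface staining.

Reactive microglia can stay CD45-low and form a CD11b-low population when Arp2/3 is lost during development. These animals lack Cre, so their floxed gene remains functional and conventional gating applies.

We will select live CD11b-positive, CD45-low-to-intermediate singlets, excluding CD3, CD19, Ly6C and Ly6G. The gate will accommodate the CD45 increase that often follows injury. We will compare median CD45 and CD11b between wounded and sham groups, treating each mouse as one replicate. CD45-high cells will be tabulated separately because they may include recruited macrophages.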